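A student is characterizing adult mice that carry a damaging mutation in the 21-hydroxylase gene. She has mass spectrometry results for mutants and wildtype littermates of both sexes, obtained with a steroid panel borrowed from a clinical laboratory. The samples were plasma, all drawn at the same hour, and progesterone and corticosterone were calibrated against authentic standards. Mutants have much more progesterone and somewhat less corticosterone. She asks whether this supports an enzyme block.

Adult mouse adrenals lack CYP17A1, so blocking 21-hydroxylase raises progesterone and limits corticosterone. Progesterone then undergoes reduction and extensive hydroxylation before excretion. A urine assay would therefore need tetrahydroprogesterone bearing three additional hydroxyls, which human analogy misses, and could use tetrahydrocorticosterone only in females.

These samples are plasma, however, and the circulating hormones were measured directly. Their later conversion hides nothing from this panel. Within each sex, divide the mutant concentration by the wildtype concentration as usual. A high progesterone ratio and a reduced corticosterone ratio support the block.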